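A fly geneticist naturally assumes that stem cells still misshapen after cell death is blocked have a defect independent of death. However, the blocker, DIAP1, can itself enlarge gut stem cells, for unknown reasons, and bigger cells have more convoluted outlines.

Psychologists likewise score how well people learn to ignore a distracting location. Easily distracted people have more to suppress, so they can look like better learners. Each score rewards a trait it was never meant to measure.

Exercise.

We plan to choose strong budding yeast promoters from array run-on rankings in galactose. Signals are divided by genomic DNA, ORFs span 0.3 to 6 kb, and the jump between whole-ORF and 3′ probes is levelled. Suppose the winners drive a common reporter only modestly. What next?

Solution. The candidates were scored with unequal passengers attached, and a passenger that affects the score helps pick the winners. ORF length corresponds to cell size or distractibility, though here less of it scores higher. Promoters of short genes are flattered, and better ones may be missed.

Matching on length would discard any real trend. Pol II ChIP shows only a slight decline, so treat run-on's steeper one, which survives both adjustments, as artifact. Obtain coding-region ChIP in galactose and standardize both log2 datasets. Within each probe class, fit lowess curves against length, starting at a 20% span. Subtract the curve difference, run-on minus ChIP, from each run-on z-score, then choose promoters afresh.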